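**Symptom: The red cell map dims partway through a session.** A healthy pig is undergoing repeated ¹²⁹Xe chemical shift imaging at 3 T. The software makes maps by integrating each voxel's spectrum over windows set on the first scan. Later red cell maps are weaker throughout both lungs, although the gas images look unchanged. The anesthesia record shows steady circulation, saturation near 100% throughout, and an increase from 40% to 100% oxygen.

Check whether the peak has slid toward the window's lower edge. Unlike the human resonance, the pig red cell resonance moves down as oxygenation increases. Steady saturation does not exclude this, since your oxygen change can apparently lower it about 2 ppm.

Overlay early and late spectra. An oxygen response leaves the membrane near 197 ppm, whereas reference drift moves both peaks equally. Refit with the red cell frequency free, and calibrate its position against arterial oxygen pressure in your own pigs. Allow roughly 1 ppm downward per 100 mmHg. Support for this figure is limited, so return to 40% for 20 minutes and check for reversal.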